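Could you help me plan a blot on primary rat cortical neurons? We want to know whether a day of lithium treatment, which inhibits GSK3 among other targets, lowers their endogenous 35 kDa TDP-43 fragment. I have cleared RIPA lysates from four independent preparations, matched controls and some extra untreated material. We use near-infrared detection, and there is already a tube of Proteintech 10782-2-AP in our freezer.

Obtain Abcam ab57105 before using those samples. Your current antibody can give a convincing 43 kDa band without revealing the basal fragment, even though its immunogen overlaps that fragment. GSK3 inhibition can cut the fragment to less than half, and you could overlook a change of that size entirely.

Spend the extra material on a pilot. Experience with these antibodies varies among laboratories, and the preference may not carry over to rat neurons. Check the stated species reactivity, then probe duplicate lanes with each antibody. Use a 4–12% gel and wet transfer to PVDF. Incubate ab57105 at 1:1,000 overnight at 4°C, and remember that it needs an anti-mouse secondary.

Proceed once the control fragment is comfortably measurable, with room to fall by over half. You may have to overexpose the view to find it, but take each band's value from raw data where that band is unsaturated. After background subtraction, compare fragment/loading control, fragment/full-length and full-length/loading control with your matched controls. Any decrease describes the soluble fragment and does not by itself prove reduced cleavage.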